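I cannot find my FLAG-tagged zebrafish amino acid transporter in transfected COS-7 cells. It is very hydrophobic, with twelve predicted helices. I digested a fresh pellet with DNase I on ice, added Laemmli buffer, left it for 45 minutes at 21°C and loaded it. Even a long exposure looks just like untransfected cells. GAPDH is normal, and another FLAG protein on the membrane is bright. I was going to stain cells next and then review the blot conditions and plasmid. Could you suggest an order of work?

Go ahead with the troubleshooting you propose. A blank lane for a protein like this can be caused by warming in SDS, even to 37°C, and that would call for a fresh preparation at room temperature before anything else. Your sample went from ice to 21°C to the gel, so there is no heating step to remove. Work in this order.

1. Stain fixed, permeabilised cells for FLAG, with untransfected cells and your working FLAG construct as controls. Include a transfection marker so that you know the cells took up DNA. Specific staining would indicate that tagged protein is made and direct attention to the blot.
2. Check extraction. Prepare a membrane fraction with protease inhibitors to concentrate the transporter, try another detergent, and run both the extracted and insoluble material. Keep your present sample incubation.
3. Check transfer. Stain the gel afterwards and the membrane for total protein. Try wet transfer to PVDF with less methanol or a little SDS, since hydrophobic proteins can leave the gel poorly even when GAPDH transfers well. Image the entire lane, because a membrane protein can migrate about a fifth to a quarter below its calculated mass.
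4. Sequence the plasmid. Confirm the promoter, start codon and complete coding region, and make sure that the tag is in frame with no intervening stop.
5. Measure the transcript by RT-qPCR on DNase-treated RNA. Include a reaction without reverse transcriptase, as leftover plasmid can give a false signal.

If staining is positive, concentrate on steps 2 and 3. If it is negative despite good transfection, bring steps 4 and 5 forward. A correct plasmid and plentiful RNA would leave poor translation, rapid turnover or loss of the tag as possibilities, and tagging the other end would be reasonable. Meanwhile, record the protein as not detected under these conditions.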